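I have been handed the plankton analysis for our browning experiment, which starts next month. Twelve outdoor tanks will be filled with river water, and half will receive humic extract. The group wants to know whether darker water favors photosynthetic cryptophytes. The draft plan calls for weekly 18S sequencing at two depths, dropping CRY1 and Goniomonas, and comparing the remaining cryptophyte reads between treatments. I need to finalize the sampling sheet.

These reads arise when a ribosomal gene is amplified from mixed DNA and each sequence is named after its relatives in a database. Nothing in that process observes a chloroplast. Aplastidic cryptophytes beyond CRY1 and Goniomonas can be plentiful, and they apparently get filed with photosynthetic genera. If the extract feeds bacteria and these cells multiply in turn, I could report heterotroph growth as an algal response. My response variable therefore has to be cells in which I have seen a plastid.

That changes what I collect. Each DNA sample needs two companions, one stored in Lugol's solution and one fixed with Lugol, formaldehyde and thiosulfate. The second must go onto a 0.8 µm filter within 24 hours and then into the freezer.

I will settle the first, count and size the chloroplast-bearing cryptophytes, and sum concentration times mean cell volume across taxa to get biovolume.

The filters will go through CARD-FISH, which marks target cells with an amplified fluorescent signal. I need separate CryptoB and CRY1 hybridizations, a DAPI counterstain and a chloroplast autofluorescence score for each positive cell. Beforehand, I must verify probe specificity and make sure a pigmented culture still glows after processing.

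Plastidic concentration will be (plastidic positives / all DAPI-stained eukaryotes) × eukaryotes per milliliter. The same calculation for aplastidic positives, less CRY1, estimates the heterotrophs that dropping CRY1 would overlook.

I will compare treatments using plastidic counts or biovolume, depth by depth, and display reads and aplastidic cells separately. I also want pigment samples, ideally for alloxanthin, to compare peak timing and size. A surge in reads alone would suggest heterotrophs, though copy number or declines in other taxa could contribute.

Could I count once and calibrate? No, the plastidic fraction may change every week. The evidence is slim, and the cells' taxonomic placement is only inferred, so my counts must establish whether our tanks contain them.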